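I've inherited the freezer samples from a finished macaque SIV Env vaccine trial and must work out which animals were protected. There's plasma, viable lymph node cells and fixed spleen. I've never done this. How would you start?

I'd start with plasma viral RNA and antibodies to Gag, which together should classify most animals. Env antibodies won't help, because the vaccine induces them.

1. Find the challenge dates, sample dates and any existing viral loads. Confirm that neither the vaccine nor its vector included Gag or Nef, and that the controls became infected.

2. Send plasma for SIV gag RT-qPCR, ideally from about two weeks after challenge, weeks 6 to 12 and necropsy. A primate virology core is easiest and typically wants 0.5 to 1 mL. Check the anticoagulant, since heparin inhibits PCR.

3. Run a Gag p27 antibody ELISA on pre-challenge and final plasma. Seroconversion can catch animals that were infected but controlled the virus. Avoid whole-virus ELISAs, which can detect vaccine responses.

4. For negative or discordant animals, test lymph node cells for SIV gag DNA, using a million or more cells across replicates, with infected and naive controls. Save viable cells for Nef peptide stimulation and intracellular cytokine staining, since T cell memory can outlast detectable virus.

5. Stain those animals' spleens for Nef, which only challenge virus could make. For unresolved cases, in situ hybridisation can reveal viral RNA.

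Call animals negative throughout protected from detectable infection, and report those infected with lower viral loads than controls separately. Give those with only Nef responses, staining or trace DNA their own category, probable controlled or cleared infection. Both Nef tests have uncertain accuracy, so repeat positives alongside unchallenged controls, ideally vaccinated. If challenges were repeated, also compare how many it took to infect each animal.

Treat unfixed samples as infectious, arrange biosafety approval first, and aliquot plasma at the first thaw.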